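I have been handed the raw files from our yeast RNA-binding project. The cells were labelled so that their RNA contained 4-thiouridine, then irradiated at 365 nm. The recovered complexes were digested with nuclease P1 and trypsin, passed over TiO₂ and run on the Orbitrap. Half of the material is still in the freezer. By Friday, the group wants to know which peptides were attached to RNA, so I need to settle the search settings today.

My instinct is to enter only +306.0253 Da, which is 4-thio-UMP minus H₂S, because P1 leaves 5′-monophosphates. But the commonest adduct in this preparation can be one nucleotide with two phosphates, and I would miss it without warning, even if I searched dinucleotides. So +385.9916 Da goes in, however short my list. That form persists after protein phosphatase treatment, which points to the extra HPO₃ being on the nucleotide. Evidence for its dominance is narrow, so I will count both forms here and try lambda phosphatase on the frozen half.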